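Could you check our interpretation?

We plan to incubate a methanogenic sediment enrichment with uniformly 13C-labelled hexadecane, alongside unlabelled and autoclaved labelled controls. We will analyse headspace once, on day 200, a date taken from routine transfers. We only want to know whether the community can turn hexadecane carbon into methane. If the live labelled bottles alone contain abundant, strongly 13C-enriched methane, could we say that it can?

You are taking one reading on a timetable from another substrate, which can make a slow process seem feeble or missing. Methanogenic cultures can indeed degrade fully labelled hexadecane many weeks later than the ordinary form, for unknown reasons. That is why DNA comparisons between such bottles need matching by conversion.

But a delay misleads only when the conclusion rests on an absence, an amount or a shared growth stage. Yours rests on the presence of labelled product. Your bottles may well run late, but lateness cannot put excess 13C into methane.

So yes, that result would support your claim. Sample all the bottles on day 200 as planned, compare their methane isotope ratios, and report that the community converts hexadecane carbon to methane.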